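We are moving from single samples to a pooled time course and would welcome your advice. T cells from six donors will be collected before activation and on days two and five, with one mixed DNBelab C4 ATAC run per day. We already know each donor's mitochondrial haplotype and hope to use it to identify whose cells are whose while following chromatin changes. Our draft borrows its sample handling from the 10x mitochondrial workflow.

Change the fixative first. Give each day's washed pool 10 minutes on ice in 1 mL of prechilled absolute methanol, then rinse with cold PBS and permeabilize the cells whole. Pooling does not remove C4's difficulty with the formaldehyde in your draft: you would get several times fewer mitochondrial fragments for identifying donors, plus poorer transcription start site enrichment. Crosslinks blocking droplet PCR are the suspected cause. This is not well established across cell types, so try both fixatives on spare T cells, then keep the preparation constant throughout.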